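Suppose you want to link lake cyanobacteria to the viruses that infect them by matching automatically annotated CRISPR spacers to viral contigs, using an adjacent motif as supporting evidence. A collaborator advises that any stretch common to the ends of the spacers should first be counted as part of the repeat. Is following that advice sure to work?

Without that step, any repeat bases left on spacers can make strict matching reject true viruses and displace flanks past the motif. Yes, returning those bases restores the repeat. Whether it yields more host links is untested, and a local aligner may already clip them.

The procedure follows from array structure.

1. An array alternates a nearly constant repeat of length R with variable spacers of length S.
2. If the finder reports a repeat of R − k, each reported spacer has length S + k. The value of k can be about eight.
3. Those k bases come from the repeat, so they recur at the same end of nearly every spacer, while targets need not contain them.
4. Stacking distinct, equally oriented spacers from one family by each end therefore exposes the block. A characterized repeat, compared on both strands, helps confirm its length.
5. An array with n spacers has n + 1 repeats, so returning the blocks leaves one outer repeat needing k flanking bases.

The error is known from one Leptospira interrogans serovar Lai cluster in CRISPRCasdb, with no frequency established for cyanobacteria. Stack your spacers, keep varied ends, and return shared blocks before searching.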